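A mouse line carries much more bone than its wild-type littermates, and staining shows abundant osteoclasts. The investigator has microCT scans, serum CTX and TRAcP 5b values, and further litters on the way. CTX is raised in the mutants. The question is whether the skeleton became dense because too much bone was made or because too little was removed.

A hasty reading would credit each osteoclast with the output of the whole population. Roughly, CTX ∝ N × r, where N is osteoclast number and r is resorption per cell. An enlarged bone surface can carry far more cells, which probably explains why CTX can be two to three times normal while r is low.

Similarly, TRAcP 5b ∝ N × s, where s is secretion per cell. Dividing gives r/s, which tracks r only if s is unchanged. A trafficking defect can lower both, so this ratio is supporting evidence at best.

We therefore need r directly, for every line. Culture precursors with M-CSF and RANKL on bone slices, taking them from the spleen in both genotypes if bone fills the mutant marrow. Count multinucleated TRAP-positive cells in parallel wells. For each mouse, r = resorbed area / osteoclast count.

Compare the confidence interval for r(mutant)/r(wild type) with a margin fixed beforehand from wild-type variability. Provided osteoclasts form, an interval below it means defective resorption, and one spanning it requires more mice. One above it means intrinsically functional cells, although blaming formation still requires evidence such as calcein labeling.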